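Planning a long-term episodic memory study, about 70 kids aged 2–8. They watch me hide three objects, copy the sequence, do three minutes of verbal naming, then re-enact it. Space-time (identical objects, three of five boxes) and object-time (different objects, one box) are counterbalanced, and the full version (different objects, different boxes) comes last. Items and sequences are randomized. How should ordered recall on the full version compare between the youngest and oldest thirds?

The oldest third should do much better. If your ages are evenly spread, you are comparing roughly two- and three-year-olds with six- and seven-year-olds, and the ability to bind object, place and order improves greatly across that span.

What gives me pause is that the full version always comes last, so it carries any practice, fatigue or interference from the earlier tasks. But every child gets it in that position, and to erase the gap, practice would have to favour the youngest enormously or fatigue would have to fall mainly on the oldest. Neither is plausible with a few short hiding games. If anything, the little ones will tire sooner and widen the gap somewhat. The fixed position matters more for comparing versions with each other than for the direction of this age difference.

So the expectation holds. The oldest children should often reproduce the right objects in the right boxes in order, while the youngest will mostly recover individual objects or places and seldom the whole sequence.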